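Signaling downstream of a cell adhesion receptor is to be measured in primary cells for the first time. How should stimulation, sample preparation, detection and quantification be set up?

I'd start by plating the cells on immobilized ligand and immunoblotting a time course. Assuming an integrin, coat dishes overnight at 4 °C with 10 µg/mL ligand and block with 1% heat-denatured BSA. Rest cells in 0.5% serum for two to four hours, as primary cells often tolerate starvation poorly. Detach gently, hold in serum-free suspension for 45 minutes to lower basal signaling, then plate for 10, 30 and 60 minutes. Include suspended cells, poly-L-lysine and a blocking antibody as controls. Antibody crosslinking is better for nonadherent cells or very fast responses.

Lyse on ice in RIPA with protease inhibitors, 1 mM orthovanadate and 10 mM fluoride, treating unattached cells consistently. If cells are scarce, lyse directly in hot SDS sample buffer.

Load 10 to 20 µg, block with BSA, and probe for FAK pY397, paxillin pY118 and phospho-ERK, ideally with fluorescent secondaries. Pervanadate-treated cells make a good phosphotyrosine positive control. Phospho-flow suits mixed populations better, and immunofluorescence shows where the signal is.

Establish the linear range with a dilution series, then divide each phospho signal by its total protein. Use at least three donors, preferably five, at similar passage, keeping each donor on one gel and analyzing log ratios paired by donor. Work out the antibody conditions on a cell line first to save your primary cells.

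If you also probe Src family pY416, whole lysates can hide activation near the plasma membrane in cortical neurons, and possibly other cells. To check a flat result, surface-biotinylate intact cells and compare pY416 in the streptavidin pull-down with its input. Lyse these in 1% Triton with inhibitors but no SDS, so the kinases stay bound to surface proteins.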